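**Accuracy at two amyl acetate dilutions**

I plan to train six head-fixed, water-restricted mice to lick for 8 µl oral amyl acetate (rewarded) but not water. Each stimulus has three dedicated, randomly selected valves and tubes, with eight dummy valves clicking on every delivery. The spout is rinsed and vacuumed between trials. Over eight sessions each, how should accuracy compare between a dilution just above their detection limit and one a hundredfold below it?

Accuracy should be above chance just over the detection limit and at chance a hundredfold below it, where the two liquids should be indistinguishable to the mice.

Thirsty mice will use any cue that predicts reward, though, so could they learn the sound of the amyl acetate valves? That would keep them scoring with an undetectable dilution and make their threshold look too low. To do it here, they would have to recognise several different rewarded valves, switched at random, through the clicks of eight dummy valves firing on every trial. Random selection also makes any one tube's flow quirks a poor guide, and rinsing and vacuuming leave little residue from the previous trial. A usable delivery cue is therefore unlikely, even over eight sessions.

The straightforward expectation holds. Just above the limit, expect modest but consistent discrimination, roughly 60–75% correct depending on how you define the limit. A hundredfold below it, expect about 50% with equal numbers of each trial type, with individual sessions scattering around that and no sustained improvement.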